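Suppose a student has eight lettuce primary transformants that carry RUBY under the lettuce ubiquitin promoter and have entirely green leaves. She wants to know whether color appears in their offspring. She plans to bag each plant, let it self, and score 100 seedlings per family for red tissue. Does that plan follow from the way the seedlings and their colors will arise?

The number of colored seedlings depends on three things: how many seedlings a parent supplies, what fraction inherit the cassette, and what fraction of those express it.

Call the first quantity N. It becomes limiting when a primary transformant is uniformly deep red, since such plants yield only around 0–50 selfed seeds and call for wild-type pollen and backup lines. These eight parents are green. Green transformants with this cassette set seed reliably, so N = 100 is reasonable.

For one hemizygous insertion, half the eggs and half the pollen carry the cassette. Selfing therefore gives a carrier fraction of 1 − (1/2)² = 3/4.

Let r be the chance that a carrier shows color, which could be zero. The expected colored count is R = 3Nr/4, so r is estimated as 4R/(3N). Crossing to wild type would add labor, lower the carrier fraction to one half, and eliminate homozygotes from the family.

She should bag the eight plants, harvest each separately, and sow 100 selfed seeds per family as planned.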